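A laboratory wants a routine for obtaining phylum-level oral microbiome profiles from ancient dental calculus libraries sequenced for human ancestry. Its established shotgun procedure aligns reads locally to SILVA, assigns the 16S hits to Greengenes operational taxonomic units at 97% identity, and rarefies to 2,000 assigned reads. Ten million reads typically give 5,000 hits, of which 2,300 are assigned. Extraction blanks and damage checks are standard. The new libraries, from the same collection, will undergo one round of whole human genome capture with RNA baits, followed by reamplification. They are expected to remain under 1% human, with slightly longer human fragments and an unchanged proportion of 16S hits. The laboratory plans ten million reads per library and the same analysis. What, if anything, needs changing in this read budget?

The budget works if ten million reads still give 5,000 hits and at least 40% of those are assigned. The present rate is 46%, so a drop of only 13% in usable yield puts a typical library at the rarefaction threshold.

Human reads won't crowd out the microbes at under 1%. Nor should human ribosomal sequence swamp the hits, since it is a tiny part of that small share. Damage and contamination are already checked, and the proportion of hits is expected to hold.

But a hit isn't an assigned read. Local alignment to SILVA needs only a matching stretch, whereas assignment demands 97% identity to a Greengenes reference. More than half the hits already fail that step, and the 46% comes from uncaptured libraries. Does it carry over?

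Staying mostly microbial doesn't make a captured library a random sample of the original. Those molecules have come through hybridization, washing and further PCR. Human ribosomal baits could favour partly matching sequences, while reamplification can add errors and chimeras that still align locally but fail assignment. On a 60-base read, just two mismatches fall below 97%. Longer fragments might help, but that expectation concerns the human DNA, and a steady hit count says little about which microbial molecules survived.

I can't put a size on any loss, but the margin barely tolerates one. At 35% assignment there would be 1,750 reads, and the library would be discarded. At 25%, reaching 2,000 would take sixteen million reads.

I would therefore budget provisionally for twenty million reads per captured library, which reaches the threshold down to 20% assignment. Sequence a few representative libraries first, and set the final depth from their non-duplicate assigned reads, returning to ten million only if they comfortably clear 2,000.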